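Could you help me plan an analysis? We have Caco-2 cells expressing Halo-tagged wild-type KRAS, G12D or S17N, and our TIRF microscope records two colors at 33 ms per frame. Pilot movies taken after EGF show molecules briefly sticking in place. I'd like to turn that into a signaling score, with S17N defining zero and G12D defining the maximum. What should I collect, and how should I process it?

Change your zero first, because S17N could top the scale. Sticking reports attachment to any slow partner, and S17N binds exchange factor several times more tightly than wild-type does. Following EGF, expect the exchange factor SOS1 to spend about twice as much time trapped as the effector BRAF. That is the likely reason S17N can exceed even G12D.

1. Use serum-starved or receptor-inhibited wild-type as your low reference.
2. Write down each variant's activators and effectors, and track at least SOS1 and BRAF with the same EGF treatment.
3. Make a rough prediction from Σ pᵢfᵢ, multiplying the share of time in each free or bound state by that state's trapped fraction.
4. Image below one molecule/µm², before EGF and at matched times afterward. Include two and five minutes, since wild-type can peak and subside over that interval while G12D climbs more slowly.
5. Start with tracks of ten frames or more, a 50 nm detection radius and a five-frame minimum residence, checking these against your localization precision. Report trapped time over tracked time, event frequency and zone size.
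6. Score immobile molecules separately, as those whose 200 ms diffusion coefficient is below the 95th percentile for dye fixed on glass.
7. Compare zone-size distributions with the partners'. SOS1 and S17N should have somewhat larger zones than BRAF and active KRAS, but the gap is too small to classify single events. Durations will tell you little.
8. Image KRAS and SOS1 together, comparing area-normalized pair-distance distributions against an inert membrane protein.
9. Measure GTP loading by pull-down. Heavy trapping with little loading and SOS1 colocalization points to unproductive upstream binding.

Your score should still broadly follow activation for wild-type and G12D. Evidence on S17N is narrow and mixed across labs, and the effect may need strong EGFR activity. Check that your cells recruit SOS1 well, and deplete it before saying it causes the trapping.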